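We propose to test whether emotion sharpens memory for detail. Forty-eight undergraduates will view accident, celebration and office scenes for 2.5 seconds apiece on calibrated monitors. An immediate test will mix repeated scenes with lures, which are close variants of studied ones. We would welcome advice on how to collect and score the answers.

The applicants will compare categories that may differ in more than the quality under study. If that other difference feeds the score, it will be read as the quality itself. Brain imaging offers a caution: enlarged fluid cavities possibly raise readings of white matter damage simply by contributing fluid to the image.

Here the categories may differ in how readily a studied picture is retrieved. Should office scenes slip the mind most, counting rejected lures would overstate their precision and could suggest that emotion blurs detail.

I advise against old/new testing, since "new" pools people who noticed a change with people who never recalled the original. Offer old, similar and new, with standard instructions, and add unrelated foils to all three categories. Make the primary outcome P(similar | lure) − P(similar | foil), calculated per participant and category. Report P(new | lure) − P(new | repeat) too, but do not call it success, because it can put neutral scenes first when the primary outcome puts them last.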